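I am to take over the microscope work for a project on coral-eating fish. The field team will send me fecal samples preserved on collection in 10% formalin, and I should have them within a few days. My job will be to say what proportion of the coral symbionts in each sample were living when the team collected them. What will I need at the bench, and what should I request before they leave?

My instinct is to ask for fresh feces instead, but rejecting the preserved tubes would waste a usable record. Trypan blue works on these symbionts after 10% formalin: golden-brown indicates alive when fixed, and blue indicates dead beforehand.

I need 0.16% dye, a five-minute stain and a hemocytometer. I will pick out symbionts by shape and divide the brown tally by the brown and blue tallies combined. That estimates viability at fixation; any claim about growth needs unfixed cells. I will request healthy and heat-killed controls, preserved and shipped with the samples, and stain everything together.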